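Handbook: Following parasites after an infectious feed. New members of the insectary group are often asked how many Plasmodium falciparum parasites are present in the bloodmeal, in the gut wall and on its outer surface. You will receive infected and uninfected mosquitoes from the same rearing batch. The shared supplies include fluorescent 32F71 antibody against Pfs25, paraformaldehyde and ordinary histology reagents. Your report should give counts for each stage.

1. Keep paraformaldehyde away from samples meant for 32F71. It apparently abolishes ookinete staining, making infected guts look empty.
2. Include known positive material, since uninfected controls cannot expose lost signal. The evidence is thin, so compare fixed and unfixed portions yourself.
3. Air-dry bloodmeal smears and fix in ice-cold acetone for two minutes, which preserves binding.
4. Stain early oocysts on whole, unfixed guts at 56–62 hours, without detergent, because Pfs25 is exposed.
5. Locate invading ookinetes at 28–32 hours in Giemsa-stained serial sections, which preserve position without needing antibody.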